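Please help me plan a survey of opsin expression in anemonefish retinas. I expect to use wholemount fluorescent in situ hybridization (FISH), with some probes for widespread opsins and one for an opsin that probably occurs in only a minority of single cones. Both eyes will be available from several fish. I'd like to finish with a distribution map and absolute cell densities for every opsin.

Above all, leave one eye of each fish fixed but unhybridized. In Amphiprion akindynos, FISH generally produces lower densities and less consistent maps than counting by morphology. That picture is qualitative, and it may differ for other species or milder protocols, so build in a check.

1. Hybridize the other eye and determine which cones express each opsin.

2. Wherever an opsin fills a recognizable type, count that type in the unhybridized eye. For A. akindynos, that means single cones for SWS1 and double cones for RH2A and RH2B.

3. Map the minority opsin from its label, because shape cannot reveal it. Plot individual cells if they are very rare. Recurrence across fish makes the pattern more believable without confirming its densities.

4. With a probe that fills the single cones, count the same fields in fluorescence and brightfield, covering both strong and weak labelling. Compare them with matching fields in the partner eye, adjusting for shrinkage.

5. If brightfield counts are down, cells have probably been lost, so rely on the partner eye. If only fluorescence is down, suspect failed detection, and either improve labelling or count whole types in brightfield.

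6. If a gap persists, estimate the minority opsin's density as local morphological single cone density multiplied by the fraction of single cones positive for it in a matching, well-labelled field.

Can you count on that last correction working? No, its accuracy is unknown. Even a bright field might contain expressing cells that you miss, so it is simply the first thing to try.

Where your counts agree, use that probe's FISH densities as they stand. Where they don't, report morphological densities for the widespread opsins and present the corrected minority value as a provisional estimate.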